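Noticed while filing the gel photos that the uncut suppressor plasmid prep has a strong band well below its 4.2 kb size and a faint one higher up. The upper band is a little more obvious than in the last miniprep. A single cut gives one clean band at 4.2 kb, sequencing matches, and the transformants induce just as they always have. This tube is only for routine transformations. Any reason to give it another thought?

No, that is a normal uncut plasmid prep. The strong band is supercoiled DNA, which is compact and runs ahead of linear markers of the same size. The faint upper band is most likely nicked circular plasmid, whose share varies between minipreps with lysis, handling and storage. A little dimer can run up there too, and would be equally harmless for your purpose.

Both collapse to the single 4.2 kb band you see on cutting, and with matching sequence and normal induction, there is nothing more to check. File the photo and keep using the tube.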